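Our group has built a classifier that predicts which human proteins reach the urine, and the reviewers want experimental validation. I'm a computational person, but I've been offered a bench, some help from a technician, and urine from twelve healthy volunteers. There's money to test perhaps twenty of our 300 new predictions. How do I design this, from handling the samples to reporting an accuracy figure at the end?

I'd use targeted mass spectrometry (PRM) through a core facility, with two or three unique peptides per protein and labeled standards. ELISAs are better only where kits are validated for urine. Ask about discovery DIA too, which might cover all 300 for similar money, with less sensitivity.

Choose candidates randomly across score bands, since handpicking biases the estimate. I'd test fifteen predictions and five predicted negatives matched for tissue expression, all absent from training, with uromodulin and albumin as controls. Those two are too abundant to show how often you miss real urinary proteins, so if the money stretches, add at least five established ones spanning your candidates' likely abundance and size. Fix the list and detection rule beforehand, for example two peptides in at least three donors, and blind the analyst.

Confirm ethics approval and consent, then collect 50 mL of midstream, second morning urine. Dipstick for blood, protein and infection, spin at 2,000 g for 10 minutes at 4°C within two hours, and freeze aliquots at -80°C. Concentrate on 3 kDa filters and give the core about 50 µg per donor. Pilot on a pool, then run donors separately with blanks.

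Report the confirmed fraction as a conservative estimate of precision, with a Wilson 95% interval: 12 of 15 is 80%, with an interval of about 55 to 93%. If you ran the established panel, give its detection rate and interval alongside, as a rough guide to what a perfect list would score. Your sample size is proteins, not donors, and this design can't give overall accuracy or recall. Show the negatives separately, include every protein's result per donor, and call the misses "not detected", keeping them in the denominator.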